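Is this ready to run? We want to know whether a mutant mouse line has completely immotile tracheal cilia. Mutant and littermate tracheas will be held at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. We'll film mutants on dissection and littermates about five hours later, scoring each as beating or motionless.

Best answer: Your groups wait for different periods, which matters whenever a specimen's own change over time could imitate the difference being sought. Such change is likely here. That bath sustains mouse tracheal beat frequency for twelve hours without added calcium, magnesium or buffer, but the rate climbs by roughly a third, and nobody knows why. Without glucose it falls.

In a comparison of rates, your littermates would gain an unfair advantage. You are only asking whether cilia move, however, and a faster beat earns the same score as a normal one. Go ahead with your schedule, dissecting and filming in that solution, and report beating or motionless for each mouse.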